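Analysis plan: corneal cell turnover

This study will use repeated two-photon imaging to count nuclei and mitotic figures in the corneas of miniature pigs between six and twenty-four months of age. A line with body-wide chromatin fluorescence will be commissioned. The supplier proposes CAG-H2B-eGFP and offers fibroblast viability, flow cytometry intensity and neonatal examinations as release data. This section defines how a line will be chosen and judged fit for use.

The proposed release data will not determine acceptance. They all precede the age of three to five months, when pigs strongly expressing CAG-H2B-eGFP can develop disabling neurodegeneration. The cohort could be lost before its first imaging session.

We will instead specify promoterless IRES-H2B-eGFP, inserted by Cas9 into the ACTB 3′ untranslated region, a design compatible with adult health and fertility. Eligible colonies must have two correct junctions, a retained wild-type allele and homogeneous nuclear fluorescence.

Signal will be scored as adequate or inadequate, with no credit for extra intensity. Roughly half the CAG level is expected. This is ample in ordinary microscopy, and we will confirm it at our imaging depth and against DAPI in frozen cornea.

The primary acceptance outcome will be freedom from lameness, tremor and ataxia through twelve months in founders and heterozygous offspring. Any case will prompt histology of brain, spinal cord and muscle and suspend expansion. Overexpression is only the probable mechanism, with no established safe level, so gait scoring will continue throughout the study.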